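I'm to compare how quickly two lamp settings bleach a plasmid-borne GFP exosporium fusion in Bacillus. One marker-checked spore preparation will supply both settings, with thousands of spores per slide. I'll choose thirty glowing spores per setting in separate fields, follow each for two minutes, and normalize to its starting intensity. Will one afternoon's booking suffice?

Batch variation is the usual concern, but both settings share a preparation.

I notice that the strain is vouched for by a marker, several steps upstream of fluorescence. That overstates success when later steps fail, and plasmid fusions can indeed leave many spores dark despite over 99% retention. If I needed a labeled proportion, I'd want a single chromosomal copy, dimmer but visible in over 90%.

My measurement, though, starts with a spore that already glows and compares it with itself. Dark spores may well be there, but they enter neither numerator nor denominator, and I need only sixty bright ones among thousands. I'll keep the plasmid and book the afternoon, allowing two hours for recording and the remainder for setup.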